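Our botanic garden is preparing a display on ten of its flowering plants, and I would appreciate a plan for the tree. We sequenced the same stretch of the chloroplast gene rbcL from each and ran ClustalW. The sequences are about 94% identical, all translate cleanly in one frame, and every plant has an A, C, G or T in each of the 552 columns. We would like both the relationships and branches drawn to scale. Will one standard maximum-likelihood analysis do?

Yes, one standard analysis will serve both purposes.

Those two goals can call for different treatments when the sequences contain indels. ClustalW may then push unrelated bases into shared columns, even at high identity. A model of insertions and deletions can consequently fall slightly behind treating gaps as missing for relationships, while remaining better for relative branch lengths.

In your alignment, every plant has a base in every column of a conserved reading frame. There are no gaps to interpret and no sign of misplaced ones, so you need neither a comparison of gap treatments nor realignment simulations.

1. Keep the alignment as it stands.
2. Select a nucleotide substitution model with your program's usual model selection.
3. Search for the maximum-likelihood tree, and keep the branch lengths from that run.
4. Bootstrap the columns and mark poorly supported groups, as a short stretch of one gene may leave some relationships unresolved.
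5. Draw the tree with a scale bar in substitutions per site, and say in the caption that it is based on rbcL.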